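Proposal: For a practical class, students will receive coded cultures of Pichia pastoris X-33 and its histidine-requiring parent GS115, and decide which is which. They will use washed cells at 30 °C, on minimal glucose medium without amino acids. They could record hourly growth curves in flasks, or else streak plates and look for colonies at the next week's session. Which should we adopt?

Review: Both options treat a laboratory derivative as normal, and inherited quirks can distort what such a strain appears to do. In E. coli K-12, leftover surface-sugar genes can make an introduced sugar-coupling pathway look inefficient.

X-33 has its own inheritance, a defective His4 (C557G) and over 70 other mutations. It grows slowly without histidine, so measuring its maximum rate would require histidine in preculture and culture, and a wild-type rate would require Y-11430 (CBS7435).

Slowness misleads, however, only when the answer depends on speed. Your students need to distinguish some growth from none. X-33 forms colonies on this medium well within a week, and GS115 does not. Choose the plates, which answer the question with far less work, and keep the medium free of histidine as written.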